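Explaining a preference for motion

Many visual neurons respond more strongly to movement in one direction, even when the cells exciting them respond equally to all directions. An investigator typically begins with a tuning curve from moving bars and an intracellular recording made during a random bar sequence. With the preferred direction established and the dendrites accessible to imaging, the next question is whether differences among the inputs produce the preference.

A postsynaptic response is a sum over overlapping receptive fields, and summation conceals their individual shapes. Graded kinetics survive as a tilt in the space-time map, whereas graded size, orientation or surround may leave no recognizable trace. Yet these spatial differences can produce nearly as much selectivity among kinetically identical inputs. Unless kinetics is the only interest, the central experiment must therefore map the inputs themselves.

Begin by imaging glutamate release in small dendritic regions, as combining terminals exaggerates width. Display independent black or white bars perpendicular to the preferred axis, about 20 µm wide for mouse retina. Choose an update interval of 20–200 ms from pilot data, and continue until split halves agree. Further orientations distinguish large fields from elongated ones.

Next, form each input's onset-aligned average for every bar position, using 20 ms bins. The central position gives kinetics, the profile at peak time gives width at half maximum, and the flanks give surround strength, extent and timing. Regress each measure on position along the preferred axis, respecting grouping by cell and animal.

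Interpret the slopes alongside flash and motion responses. Along the path of preferred motion, a kinetic mechanism runs from slow to fast, a size mechanism from small to large, and an orientation mechanism from perpendicular to parallel. Growing fields prolong motion responses without altering flash kinetics, so opposite duration gradients can serve the same preference. Surround gradients may have either sign.

Finally, add the fitted inputs and predict withheld motion responses at several speeds. Selectivity is ΣR(θ)cos(θ)/ΣR(θ), for peak response R at angle θ from the preferred direction. Its decline when one property is equalized measures dependence on that property.

This validation matters because the approach rests on optimized feedforward models, which establish neither prevalence in tissue nor visibility under imaging noise. Inputs must also be checked for tuning with motion, and inhibition, potentially about twice as effective, requires separate recording.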